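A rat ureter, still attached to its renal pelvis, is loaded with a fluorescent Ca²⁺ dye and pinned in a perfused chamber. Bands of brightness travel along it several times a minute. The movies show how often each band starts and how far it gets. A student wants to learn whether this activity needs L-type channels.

Start from what produces a wave: enough inward current must remain to excite neighbouring cells. For simple binding at drug concentration C, each channel type retains the fraction

f = 1 / (1 + C/IC50).

The remaining Ca²⁺ current is the sum of each type's original current multiplied by its f.

Cav1.3 has a higher dihydropyridine IC50 than Cav1.2, so a surviving wave could still run on L-type current. Isradipine also lowers f for T-type channels at around micromolar concentrations, so a vanished wave could have needed those. One drug at one concentration therefore cannot identify the current. In mouse pelvis, 1 µM isradipine can erase visible waves that equimolar nicardipine spares, although these explanations remain untested and rats may differ.

It follows that you must vary both drug and concentration. Give separate ureters nicardipine, isradipine, the T-type blocker TTA-A2 or vehicle. Climb tenfold from 1 nM to 10 µM, waiting ten minutes and recording five. If both dihydropyridines suppress waves below 1 µM, L-type dependence is supported. Otherwise, leave it unresolved. TTA-A2 sensitivity suggests T-type involvement without identifying isradipine's target.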